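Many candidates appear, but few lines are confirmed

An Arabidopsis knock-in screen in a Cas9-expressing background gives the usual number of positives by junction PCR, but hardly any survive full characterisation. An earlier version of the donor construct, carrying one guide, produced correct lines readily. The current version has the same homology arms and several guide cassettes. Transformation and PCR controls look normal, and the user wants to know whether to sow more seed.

Suspect the added cassettes first. Where a lone guide works efficiently, further copies or additional guides can depress precise knock-in severalfold without improving cutting or changing the junction-positive rate. Restore the one-guide construct, and judge each version by correct full-length alleles amplified from outside both arms. Reserve multiple cassettes for loci where single guides give poor targeting. This effect has limited support and is not seen consistently across labs, so confirm the diagnosis by running both versions in parallel and comparing precise counts with Fisher's exact test.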